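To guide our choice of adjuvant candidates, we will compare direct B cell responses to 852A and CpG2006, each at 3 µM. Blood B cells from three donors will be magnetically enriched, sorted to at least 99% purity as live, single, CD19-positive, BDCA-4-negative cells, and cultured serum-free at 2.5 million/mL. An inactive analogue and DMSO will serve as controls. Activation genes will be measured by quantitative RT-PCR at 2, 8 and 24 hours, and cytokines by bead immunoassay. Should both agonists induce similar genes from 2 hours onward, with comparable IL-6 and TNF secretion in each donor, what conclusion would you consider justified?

My main question is whether the B cells would be responding themselves. Plasmacytoid dendritic cells sense both agonists, and their interferon can enhance B cell TLR7 responses. But they are rare to begin with, and enrichment followed by CD19-positive, BDCA-4-negative sorting should leave only a tiny fraction of the 1% impurity. For them to drive the result, those few cells would have to secrete enough mediator to activate the culture within two hours, in all three donors. That seems unlikely, especially as human B cells express both TLR7 and TLR9. Residual monocytes are also a poor explanation for matching cytokines, since they respond little to CpG directly.

I also consider that 3 µM could be near the plateau for either agonist, so similar outputs could conceal different potencies.

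I would conclude that 852A and CpG2006 both directly activate human blood B cells, producing similar early activation genes and comparable IL-6 and TNF at this concentration, consistent with TLR7 and TLR9 sharing MyD88 signalling. Both merit advancing as candidates. Ranking them as adjuvants would take dose responses and functional readouts such as proliferation and antibody production.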